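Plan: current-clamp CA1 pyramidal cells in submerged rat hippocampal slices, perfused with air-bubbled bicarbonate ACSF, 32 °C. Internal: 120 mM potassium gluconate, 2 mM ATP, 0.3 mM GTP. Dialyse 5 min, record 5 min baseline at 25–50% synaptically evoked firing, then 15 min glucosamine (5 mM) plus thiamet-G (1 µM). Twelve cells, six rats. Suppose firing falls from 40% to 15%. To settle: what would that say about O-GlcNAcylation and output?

The detail I would look at first is the gas. Bicarbonate ACSF holds pH near 7.4 only against about 5% CO2, and air contains about 0.04%. Bubbling with air strips CO2, pushing a typical 26 mM bicarbonate solution towards pH 8 or higher and potentially precipitating calcium. Air also supplies only about a fifth of the oxygen that carbogen does. A submerged slice at 32 °C depends on diffusion, so it is likely to become hypoxic. In CA1, that releases adenosine, suppresses glutamate release and can hyperpolarise pyramidal cells. Alkalinity may push excitability the other way, but hypoxic depression can abolish evoked firing, so it is easily large enough to explain your fall. Pipette ATP cannot protect the presynaptic terminals.

Dialysis also continues well beyond five minutes. Near threshold, a drift of a millivolt or two can substantially change spike probability, and a five-minute baseline cannot separate that from a drug effect that always comes later.

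As planned, a fall from 40% to 15% would not tell you that O-GlcNAcylation reduces output, because deteriorating slices could give the same result untreated. Switch to 95% O2/5% CO2 for recovery and recording, confirm pH 7.3 to 7.4 in the chamber, and require a stable baseline of about ten minutes. Interleave time-matched recordings with an osmotically matched vehicle, and confirm that O-GlcNAc rises within 15 minutes. A fall exceeding those controls, ideally prevented by OGT inhibition, would then support reduced synaptically driven output through O-GlcNAcylation.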